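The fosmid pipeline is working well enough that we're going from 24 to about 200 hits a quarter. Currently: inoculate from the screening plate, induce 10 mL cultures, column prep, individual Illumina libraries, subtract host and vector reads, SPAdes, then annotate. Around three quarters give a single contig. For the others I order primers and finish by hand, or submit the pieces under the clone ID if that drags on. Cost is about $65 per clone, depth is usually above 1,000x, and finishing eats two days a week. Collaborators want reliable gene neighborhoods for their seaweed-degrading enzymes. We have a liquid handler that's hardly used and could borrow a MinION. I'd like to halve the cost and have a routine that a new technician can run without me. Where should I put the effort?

Put the effort into barcoded nanopore sequencing. Long reads should remove most hand finishing and give reliable neighborhoods, and you only need about 100x.

Borrow the MinION and pilot 24 clones, half previously finished and half troublesome. Then make this the routine:

- Streak each hit, confirm activity from a single colony, and bank it, because mixed wells undermine any assembly.
- Grow and induce 1 to 1.5 mL cultures in deep-well plates, then use the liquid handler for alkaline lysis, bead cleanup and normalization.
- Run 48 to 96 clones per flow cell with rapid barcoding and high-accuracy basecalling or better.
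- Script host removal, subsampling, Flye assembly and annotation. Trim vector only after assembly.
- Pass clones with one circular contig, one vector copy, two insert junctions and even coverage. Some fosmids carry two inserts separated by vector copies. If reads spanning each backbone confirm this, annotate the inserts separately, since they may come from different organisms. Repeat other failures once, then report them as unresolved, with no implied gene order.

I'd budget roughly $20 to $30 per clone in consumables with full batches, but check local prices. Verify apparent frameshifts in important enzymes by Sanger sequencing.

If the loan is unreliable, get a bulk quote for outsourced nanopore sequencing. Miniaturized Illumina libraries would also save money, but leave repeat gaps.

Meanwhile, reassemble your fragmented clones at 100x, since excessive depth can break SPAdes assemblies. Before ordering primers, count vector junctions in the unsubtracted reads. Four suggest two inserts or mixed clones, which gap PCR won't resolve. Tell collaborators that pieces sharing a clone ID aren't necessarily linked. Have the technician run the second batch from your written protocol.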